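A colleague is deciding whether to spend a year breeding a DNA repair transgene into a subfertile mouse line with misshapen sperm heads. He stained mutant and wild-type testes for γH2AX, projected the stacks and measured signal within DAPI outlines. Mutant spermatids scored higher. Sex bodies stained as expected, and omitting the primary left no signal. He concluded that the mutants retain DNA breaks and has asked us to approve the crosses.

The crosses should wait until he has located the extra signal. Misshapen heads may have misshapen acrosomes, and anti-γH2AX may cross-react with that structure. More acrosome within a projected outline could then read as more damage. Such binding has not been established, and laboratories report different findings in round spermatids, so he must test his own material. His blank slide removes wanted and unwanted primary binding alike, and the sex bodies say nothing about additional targets.

He should restain both genotypes with γH2AX, DAPI and about 5 µg/mL peanut agglutinin, using spectrally distant dyes, sequential scans and single-stain controls. He should acquire planes about 0.3 µm apart and inspect them individually and in orthogonal views. The decisive step is a survey of all stages, first in wild type and then in mutants, for γH2AX that traces the granule, cap or ridge.

Stages without overlap keep their full DAPI masks. For the others, the scoring region is the nucleus minus the acrosome, dilated by the measured blur with a larger axial allowance.

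A round spermatid counts as positive only when a focus falls in this region. Twice nucleoplasmic background in two planes is a starting cutoff, to be calibrated on untreated and irradiated testis. Cells with inseparable signals are unscorable. Elongating cells need mean background-subtracted intensity at matched steps, since authentic γH2AX appears around steps 9–12 and a shift in staging could resemble failed repair.

If he masks, he should validate the settings by recalculating each mouse without the mask and with a broader margin, and tabulate excluded volume and unscorable cells by genotype. H2AX-null tissue, if available, would reveal nonspecific staining.

An excess that disappears with masking may be acrosomal and would not justify the breeding. One that persists, and is confirmed by an independent antibody and TUNEL or comet, would support going ahead.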